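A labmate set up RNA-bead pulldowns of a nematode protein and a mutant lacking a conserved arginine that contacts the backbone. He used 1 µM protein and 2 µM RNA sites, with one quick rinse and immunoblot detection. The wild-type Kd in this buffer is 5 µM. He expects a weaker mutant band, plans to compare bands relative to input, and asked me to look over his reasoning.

His expectation is reasonable. A lost contact can go unseen when an extended interface binds so tightly that the reagents remain far above Kd. Here Kd already exceeds both concentrations, and only about a quarter of wild-type protein binds before rinsing. There is no saturation to conceal a defect, so a severalfold affinity loss should clearly weaken the band. He should proceed with his comparison. Reported effects of single substitutions vary, so he should confirm the size of any loss by titration.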